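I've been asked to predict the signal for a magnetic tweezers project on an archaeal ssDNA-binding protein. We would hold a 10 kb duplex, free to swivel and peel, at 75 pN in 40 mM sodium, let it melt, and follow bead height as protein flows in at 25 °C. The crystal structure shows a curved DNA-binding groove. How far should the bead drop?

My instinct is to estimate from the groove. But height also depends on how many filaments hold the bead, and this tether has a spare. Any elastic bundle under fixed load gets shorter when a spare member starts pulling, because each member is then less strained.

My spare is the peeled strand, wherever it remains attached. Protein bridging probably explains excess shortening of melted DNA in optical traps, and magnets wouldn't change the mechanics. For this protein it's only a suspicion, but I could end up crediting the groove with a drop that it didn't cause.

I'll therefore give a benchmark: strand coupling alone could lower the bead by x(75) − x(37.5). With typical ssDNA parameters, that is nearly 0.05 nm/nt, much as at 80 pN, or roughly 500 nm for this tether with neither strand compacted. Partial coupling would give less, and I can't predict the real bending. Before interpreting any drop, we should refit bare ssDNA in our buffer, then anchor one strand at both ends, digest its partner, and repeat at 75 pN. If most of the drop vanishes at similar occupancy, it depended on the second strand.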